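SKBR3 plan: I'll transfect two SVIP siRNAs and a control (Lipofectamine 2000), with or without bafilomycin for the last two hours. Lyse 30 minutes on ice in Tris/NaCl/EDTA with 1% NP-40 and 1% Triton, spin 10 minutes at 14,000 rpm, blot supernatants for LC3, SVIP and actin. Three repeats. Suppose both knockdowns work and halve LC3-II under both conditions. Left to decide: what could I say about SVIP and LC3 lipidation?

I first wonder whether the supernatant fairly represents the cells' LC3-II. Mild detergent lysis suits ordinary cultured mammalian cells, and it relies on LC3-II sitting in membranes that dissolve readily, with little trapped in aggregates. SKBR3 is an epithelial line with no wall or dense matrix, and 2% total nonionic detergent for 30 minutes should dissolve its autophagic membranes well. Some LC3 can pellet with p62 aggregates, but to explain this result, both siRNAs would have to move about half of the normally extractable LC3-II into the pellet, with and without bafilomycin. That would take substantial aggregation, which nothing here suggests. I consider it unlikely, though an SDS extract of one pellet set would check it cheaply.

Next I ask whether faster degradation could explain the fall. If so, blocking lysosomes should narrow the gap. Two hours of bafilomycin is normally enough to see that, provided LC3-II clearly rises in the control. A halving in both conditions means the amount accumulating during the block is also halved, which points to reduced production.

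I would therefore say that SVIP depletion reduces LC3-II formation and autophagic flux as measured by LC3 turnover in SKBR3 cells, with two siRNAs making an off-target effect unlikely. That supports SVIP being needed for normal levels of LC3 lipidation, without showing that it acts directly on the conjugation machinery. I would use LC3-I on the same blots to refine the wording: preserved or increased LC3-I favours reduced conversion, whereas a parallel fall suggests reduced LC3 supply.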